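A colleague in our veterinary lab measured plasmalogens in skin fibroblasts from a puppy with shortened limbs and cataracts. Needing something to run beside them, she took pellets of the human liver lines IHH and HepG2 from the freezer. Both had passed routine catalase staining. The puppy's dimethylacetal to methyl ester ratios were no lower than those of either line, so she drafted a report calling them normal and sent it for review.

Hold the report and repeat the assay against control skin fibroblasts, ideally from healthy dogs and grown in the same medium. Neither liver line establishes a normal level.

IHH lacks PEX7, the receptor that imports alkyl-DHAP synthase and other PTS2-targeted proteins into peroxisomes. It is consequently deficient in plasmalogens, so matching it offers no reassurance. Catalase travels by the PTS1 route and cannot reveal this. HepG2 imports PTS2 proteins, yet its plasmalogens vary between labs and can be very low. An affected animal could therefore equal both references.

Process the puppy's cells and the control fibroblasts in one batch. Divide C16:0 dimethylacetal by C16:0 methyl ester, do likewise for C18:0, and base the report on that comparison. If the puppy's values are low, stain thiolase and catalase with antibodies validated for dogs. Diffuse thiolase beside punctate catalase points to a selective PTS2 defect.

Only one IHH stock underlies this warning, and the same staining would check ours. Our HepG2 needs comparing with human control fibroblasts before it serves as a reference again.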